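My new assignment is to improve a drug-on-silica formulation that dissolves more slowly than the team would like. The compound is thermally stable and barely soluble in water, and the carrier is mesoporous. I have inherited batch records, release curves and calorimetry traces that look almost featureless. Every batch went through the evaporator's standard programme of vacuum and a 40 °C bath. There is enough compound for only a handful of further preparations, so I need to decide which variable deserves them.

It is tempting to spend the material on a solvent screen or a series of lower loadings. Both would keep the cool evaporation, and that is what I should test first. A cool solution reaches saturation sooner, so some drug probably crystallizes before it can settle in the pores. Flat thermograms don't clear the process, because calorimetry can miss traces and an almost amorphous powder can still release slowly.

My first two flasks will therefore be identical, each holding 100 mL of a good solvent, 2.4 g of dissolved compound and 5.6 g of silica. One gets the old programme. The other turns at roughly 50 rpm, vented to the atmosphere, at the solvent's normal boiling point. I must resist hurrying it with the pump, since lowering the pressure cools the boiling liquid however hot the bath is. Free liquid should be gone in about half an hour or less. After that it gets 30 minutes under 10 mbar and a residual solvent measurement. I'll note the drying temperature, for which there is no established best value.

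The deciding measurement is non-sink dissolution, continued for two hours in case the drug precipitates. Taking D as the average squared gap in percent released across my time points, I get f2 = 50 log10[100/√(1 + D)], and anything under 50 counts as different. With fenofibrate I would expect a gain on the order of twenty percentage points. The evidence goes no further than that drug on one silica in laboratory batches, and it doesn't separate temperature from pressure, which is why my cool control is worth its material.

I'll also book diffraction along with calorimetry, for both new and stored powder. Once the temperature is decided, the remaining compound can go towards finding how high a loading stays amorphous and fast. Giving up drug content before then could sacrifice capacity for nothing.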